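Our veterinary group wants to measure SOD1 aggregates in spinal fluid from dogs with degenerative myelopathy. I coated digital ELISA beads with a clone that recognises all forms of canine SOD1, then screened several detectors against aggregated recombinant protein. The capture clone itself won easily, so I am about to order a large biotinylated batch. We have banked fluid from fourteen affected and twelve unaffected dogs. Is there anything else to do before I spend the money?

Hold the order until the dogs' samples have picked the winner. Normal SOD1 is a dimer, so one subunit can stick to your bead while the other takes up the same clone as detector. Healthy animals may therefore read high, and a screen on recombinant aggregates would never warn you.

Keep the beads, and find a detector whose epitope becomes available only when SOD1 unfolds, confirming that it binds the canine protein. Split fluid from at least ten affected and ten unaffected dogs, all sampled and stored alike, between that detector and your current favourite. For each, plot enzymes per bead by group alongside the blank and calculate the area under the ROC curve. Buy the one that tells the groups apart with unaffected dogs near background. A much fainter signal is an acceptable price.

I am extrapolating from p53 in human plasma, so this could fail for SOD1. Such detectors can also see unfolded single chains, so confirm aggregates by super-resolution imaging of pulled-down material against a denatured monomer reference.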